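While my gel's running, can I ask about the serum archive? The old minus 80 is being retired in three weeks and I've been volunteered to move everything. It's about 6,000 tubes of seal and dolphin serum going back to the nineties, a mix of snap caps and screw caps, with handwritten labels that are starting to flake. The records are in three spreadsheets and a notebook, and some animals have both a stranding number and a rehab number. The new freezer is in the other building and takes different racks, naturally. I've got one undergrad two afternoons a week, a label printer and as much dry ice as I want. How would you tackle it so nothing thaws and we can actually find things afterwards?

Move everything in its existing boxes first and relabel afterwards. Six undergrad afternoons will cover a move, but not 6,000 labels.

This week, get the new freezer cold and alarmed, test a box in its racks, and order whatever is missing. Number every box and photograph its contents on dry ice. Rescue only the worst labels now, by putting those tubes in labelled bags or outer tubes. Keep positions unchanged and avoid rubbing off frost, since the writing may go too.

Move in week two, leaving week three spare. Take one rack's worth at a time, buried in dry ice in a vented cooler, with the undergrad logging each box's destination. Prechill the racks and band the boxes shut, as old snap caps pop. If boxes don't fit, shelve them in numbered bins for now. Work with good ventilation, and don't ride in a lift with the dry ice.

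Afterwards, inventory a box at a time on dry ice, giving each tube a unique barcode on labels rated for application to frozen surfaces. Keep one table of tubes with positions and collection dates, linked to another of animals with a permanent ID and separate stranding and rehab columns. Scan the notebook, preserve the original spreadsheets and flag conflicts rather than guessing. At 200 tubes an afternoon, allow about four months.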